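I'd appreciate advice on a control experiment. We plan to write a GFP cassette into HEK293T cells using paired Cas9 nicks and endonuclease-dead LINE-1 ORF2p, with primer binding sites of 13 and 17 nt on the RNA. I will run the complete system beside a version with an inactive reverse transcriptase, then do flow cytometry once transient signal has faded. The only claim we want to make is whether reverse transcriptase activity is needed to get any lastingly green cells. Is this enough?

The usual approach is to count green cells, and its flaw is that it says nothing about whether the insert's ends are correct. That matters when someone claims precise editing. At AAVS1 in these cells, sites as short as yours leave indels in about half of first-strand junction reads, even after sorting. Such a claim would call for starting with 30 nt sites and sequencing both ends.

You are asking only whether expressing cells arise without reverse transcriptase activity. A green cell with an imperfect junction counts toward that answer just as a perfect one does, so the reporter is the right measurement.

Transfect the active and inactive versions side by side in independent replicates, with the same template and guides. Include a control lacking ORF2p to define background, and confirm comparable delivery and ORF2p expression. Apply one gate throughout and collect enough events to see rare positives. If the active enzyme gives green cells and the mutant stays at background, conclude that detectable expression requires the activity. Go ahead with your present template and flow cytometry.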